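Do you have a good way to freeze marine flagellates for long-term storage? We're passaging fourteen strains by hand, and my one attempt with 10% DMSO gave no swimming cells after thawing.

I'd try 5% DMSO with slow cooling, fast thawing and gentle dilution. Many flagellates tolerate 10% poorly, though cooling rate or osmotic shock could equally have killed yours. Pilot two strains before tackling all fourteen.

Harvest healthy late-log cells at about 800 to 1,000 g for five minutes and resuspend at a few million per ml or more. Gradually add an equal volume of 10% DMSO in growth medium, made beforehand because mixing releases heat. Dispense 0.5 to 1 ml per vial, allow 10 to 15 minutes, then cool at about 1°C per minute in a Mr. Frosty or CoolCell at minus 80°C. Transfer to liquid nitrogen vapour by the next day, since viability often declines over months at minus 80°C.

Thaw in a 30 to 35°C bath just until the ice disappears. Add ten volumes of medium stepwise over five to ten minutes, then either spin gently and resuspend or, for fragile cells, dilute another fivefold. Recover at the usual growth temperature, giving phototrophs a day of darkness or dim light and phagotrophs their prey. Keep the flasks for three weeks, because survivors may not swim for days and a few are enough.

In the pilot, compare 2.5, 5 and 7.5% DMSO, each with an unfrozen aliquot taken through the same exposure and dilution. If that control dies, reduce the concentration or dilute more slowly. If only frozen cells die, try 5 to 10% methanol or glycerol, or borrow a controlled-rate freezer to vary the cooling.

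Bank about ten vials per strain, and keep passaging until a test vial has regrown through two transfers. For strains that won't freeze, keep duplicate cultures a few degrees cooler to stretch the transfer interval, and deposit the irreplaceable ones with a collection such as CCAP or NCMA.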